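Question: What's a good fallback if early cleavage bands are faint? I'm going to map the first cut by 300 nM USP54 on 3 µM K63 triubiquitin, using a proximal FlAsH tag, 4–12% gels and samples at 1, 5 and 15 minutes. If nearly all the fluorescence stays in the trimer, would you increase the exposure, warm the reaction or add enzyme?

Best answer: All three options assume that the tag only makes things visible. But a tag is also a chemical ingredient, and when it hinders a reaction, faint product looks just like a shortage of catalyst or sensitivity. FlAsH is known to hinder USP54, perhaps through its cysteines. You could end up blaming a perfectly good enzyme preparation.

Keep the enzyme at 300 nM and digest unlabeled trimer first. Coomassie will give you an approximate rate, though it can't tell you the bond. For mapping, switch to TAMRA–maleimide on a sole cysteine at the proximal ubiquitin's C terminus. Use 1.1 equivalents for an hour at room temperature, stop with 5 mM DTT, then dialyze and gel-filter. Check that this substrate keeps up with the unlabeled one, and only afterward consider changing the amount of USP54.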